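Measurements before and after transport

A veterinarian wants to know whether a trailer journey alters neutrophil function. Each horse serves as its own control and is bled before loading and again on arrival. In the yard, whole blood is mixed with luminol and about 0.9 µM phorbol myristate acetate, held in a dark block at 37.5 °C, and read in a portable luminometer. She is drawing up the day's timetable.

Allow every sample at least 90 minutes, with readings 5 minutes apart. Horse blood treated this way glows most brightly at roughly 50–60 minutes, whereas several other mammals peak at 10–15. A half-hour schedule suited to those species catches only the rise, so a journey that merely delayed the response could appear to suppress it. The equine estimate is provisional and may shift with conditions. Confirm beforehand in a few horses that the light passes its maximum and falls, and extend the timetable if the highest value comes near the end.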